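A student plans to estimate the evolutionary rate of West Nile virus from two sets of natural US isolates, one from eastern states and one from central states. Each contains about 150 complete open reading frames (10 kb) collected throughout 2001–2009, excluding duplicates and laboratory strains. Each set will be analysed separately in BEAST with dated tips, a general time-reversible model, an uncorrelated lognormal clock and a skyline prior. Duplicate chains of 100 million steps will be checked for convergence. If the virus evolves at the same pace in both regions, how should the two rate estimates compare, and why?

A dated-tip analysis measures rate from the extra change that later samples carry relative to earlier ones. The main question is therefore whether 2001–2009 allows enough change to accumulate. If it did not, the estimates would depend heavily on the priors, and agreement between regions would mean little.

West Nile virus evolves at roughly 4 × 10^-4 substitutions per site per year. Across 10 kb, that is about four substitutions per lineage per year, or roughly 30 over the sampling window. Temporal signal would become doubtful if only a substitution or two accumulated, or if the window were a tiny fraction of the tree's age. Neither applies, since the US population descends from an introduction around 1999 and the samples cover most of its history. With 150 sequences spread through the period, each set should calibrate well, and divergence is far too low for saturation to matter much.

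A second consideration is that the regions had different epidemic histories, which could influence rates through the tree prior. However, each analysis has its own flexible skyline, and the dates strongly constrain the branch lengths. Matching sampling windows also mean that transient, mildly deleterious mutations should inflate both rates similarly. Any remaining bias is likely to be small relative to the uncertainty.

If the underlying pace is the same, the two estimates should be close, each probably around 3–6 × 10^-4 substitutions per site per year as a rough expectation, with substantially overlapping 95% highest posterior density intervals. They will not be identical, because each set samples different lineages and chance mutations. They should agree because both measure the same process, with the same model, over the same well-calibrated period. The student should compare the same mean-rate statistic from each analysis and expect the interval for their difference to include zero.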